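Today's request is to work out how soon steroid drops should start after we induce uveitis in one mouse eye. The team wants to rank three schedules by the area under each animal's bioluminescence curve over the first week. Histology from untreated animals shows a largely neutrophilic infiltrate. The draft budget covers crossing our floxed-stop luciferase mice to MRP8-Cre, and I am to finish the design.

I cannot rank schedules unless untreated disease is visible. MRP8-Cre (S100A8-Cre) can miss neutrophilic uveitis in live mice, possibly because nearby skin outshines it, which would make every schedule look alike. I will budget for LysM-Cre and call the outcome myeloid signal. Since background shifts from day to day, each point on my curves will be (induced eye flux − fellow eye flux) / head fur flux from that session. Support for the switch is limited, so I will first check that untreated mice separate from shams and follow flow cytometry.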